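Does a blank result mean that nothing is there? Veterinary laboratories can get no product from influenza-rich pig swabs when using "universal" typing primers. Those primers were proven chiefly on avian viruses, and probably fit the versions circulating in pigs too loosely.

Plant biologists can see almost no color in anthers treated with a lignin stain, although the tissue's own fluorescence indicates lignin. The dye responds mainly to one building block, whose share has probably fallen. Each method needs a particular detail that its target can do without.

**Exercise**

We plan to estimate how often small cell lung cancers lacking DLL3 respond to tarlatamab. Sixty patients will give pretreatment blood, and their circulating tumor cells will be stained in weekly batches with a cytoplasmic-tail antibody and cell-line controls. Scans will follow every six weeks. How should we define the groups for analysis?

**Solution**

Group membership hangs on one detail, the tail, just as those results hang on a primer site or a lignin residue. Tarlatamab needs the extracellular domain instead. Responders with unusual tails could therefore enter the "lacking" group, suggesting falsely that the drug works without its target.

Altered tail splicing probably can produce such patients, although support is limited, and cell lines would not flag them. Name the unstained group "cytoplasmic epitope not detected". Collect enough blood before dosing for an extracellular stain and sequencing of the transcript's tail region. Then separate likely false negatives, with extracellular signal and altered splicing, from low expressers, with both stains negative and little transcript. Analyze untested or conflicting samples as undetermined.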